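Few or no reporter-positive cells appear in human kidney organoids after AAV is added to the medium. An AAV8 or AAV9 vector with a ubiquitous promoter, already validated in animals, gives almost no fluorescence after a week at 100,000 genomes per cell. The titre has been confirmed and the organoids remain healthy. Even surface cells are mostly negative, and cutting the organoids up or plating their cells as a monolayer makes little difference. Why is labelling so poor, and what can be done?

The likeliest cause is the capsid, and AAV6 is the one to try first. AAV8 and AAV9 perform well in animals but transduce cultured human kidney cells poorly. AAV6 in the medium can label most cells in a renal monolayer and much of an intact organoid, whereas AAV2 tends to be weak. Negative surface cells and monolayers argue against a penetration problem.

Compare the same ubiquitous reporter in AAV6, AAV2 and optionally AAV-DJ at 10,000 and 100,000 genomes per cell, with your current vector alongside. Apply overnight in a small volume of low-serum, heparin-free medium, since heparin blocks AAV2 and DJ. Read at three days and again at five to seven, co-staining with LTL and podocalyxin to see which cells are labelled. Check sections too, since a bright surface can hide an unlabelled core.

If labelling stays weak, slow second-strand synthesis or a weak promoter could also contribute. Anti-GFP or equivalent staining reveals faint expression, and a self-complementary CAG-derived or EF1α short promoter cassette can boost it. If every capsid fails, use lentivirus on dissociated progenitors before aggregation, or make a reporter iPSC line.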